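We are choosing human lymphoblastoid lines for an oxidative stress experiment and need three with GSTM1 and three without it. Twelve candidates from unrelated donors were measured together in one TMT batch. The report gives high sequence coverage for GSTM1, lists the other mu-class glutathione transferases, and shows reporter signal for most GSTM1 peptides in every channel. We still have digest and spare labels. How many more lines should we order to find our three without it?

You may already own them. When a TMT batch mixes positives and negatives, channels lacking a protein can show nearly all its peptides, probably through co-isolation and reporter interference. Neither coverage nor two unique peptides establishes presence.

Before ordering more candidates, rerun your digests in one batch with known GSTM1-null material. Compare each GSTM1-exclusive peptide's intensity against those null channels. Shortlist lines consistently above them as positive and lines resembling them as probably negative. The separation can be as small as about twofold, so confirm all six choices by sequencing or a specific antibody.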